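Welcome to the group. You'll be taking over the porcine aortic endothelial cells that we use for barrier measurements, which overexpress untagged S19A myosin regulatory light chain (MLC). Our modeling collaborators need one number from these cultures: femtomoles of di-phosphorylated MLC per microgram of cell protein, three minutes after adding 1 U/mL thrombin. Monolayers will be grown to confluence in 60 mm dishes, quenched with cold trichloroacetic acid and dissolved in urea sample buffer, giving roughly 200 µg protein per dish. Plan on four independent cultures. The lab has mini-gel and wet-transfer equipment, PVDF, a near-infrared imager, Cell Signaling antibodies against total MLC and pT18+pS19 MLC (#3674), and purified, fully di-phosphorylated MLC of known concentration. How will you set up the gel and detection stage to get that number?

The straightforward setup would be an ordinary SDS gel, probed with #3674 beside a dilution series of the purified standard. That works if everything the antibody sees at about 20 kDa is di-phosphorylated MLC. Your S19A protein cannot be phosphorylated at residue 19, but it retains Thr18, which thrombin-activated kinases may still phosphorylate. Being untagged, it will run with endogenous MLC.

With little mutant present, a modest antibody preference for the double site would be enough. With overexpression, the mutant may both displace the endogenous protein and supply a large pool phosphorylated only at Thr18, so even weak cross-reaction could inflate the result. I don't know that this will happen, but neither the pure standard nor the total MLC antibody would reveal it on an ordinary gel.

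I would therefore separate by phosphate number first. Urea/glycerol gels can do that, but the purified standard and lysates are easily matched in SDS buffer, and Phos-tag works in your mini-gel tanks. Too little Phos-tag leaves the forms overlapping, while too much slows migration and hampers transfer, so I'd start at a typical 30 to 50 µM. Acid quenching should preserve the phosphates, and 200 µg per dish is ample for loads of around 5 to 20 µg.

I'll run all four cultures on manganese Phos-tag SDS gels, with known protein loads and a femtomole series of the standard in matching EDTA-free buffer on each gel. I'll soak the gels in EDTA before wet transfer to PVDF so the phosphorylated forms elute, and use two loads per culture to stay within the standard curve. After probing with #3674 and a near-infrared secondary, I'll quantify only the band aligned with the di-phosphorylated standard, divide by micrograms loaded, and report the mean and standard deviation. I'm confident this is the safer route to your number.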